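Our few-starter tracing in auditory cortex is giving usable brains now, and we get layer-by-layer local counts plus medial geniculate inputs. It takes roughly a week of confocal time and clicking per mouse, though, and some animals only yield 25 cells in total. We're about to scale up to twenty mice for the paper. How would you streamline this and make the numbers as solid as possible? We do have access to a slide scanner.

I'd move the counting to the slide scanner and keep the confocal for confirming starters. With so few starters, misidentifying one matters far more than missing an input, so that is where your time should go.

1. Fix the protocol first. Use the same virus lots and intervals throughout, and write down exclusions based on starter location and tissue quality. Keep the 25-cell brains if they pass, since excluding low counts biases the result.
2. Collect every section at 50 microns through auditory cortex and the medial geniculate, as subsampling wastes scarce cells. Immunostain the starter tag and rabies reporter, and add DAPI.
3. Scan at 10x with fixed exposures and three to five focal planes. Use 20x if neighbouring cells merge.
4. Detect candidates in QuPath, using a permissive threshold or Cellpose, then have someone blind to group accept or reject them. For sparse brains, reviewing candidates should take well under an hour.
5. Take confocal stacks of rabies-positive cells within the helper expression zone, since the scanner may miss weak tags. Check adjacent sections for split cells.
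6. Register with ABBA, but draw layers from DAPI or NeuN and record each cell's fractional depth between pia and white matter. Atlas layer boundaries are too approximate.
7. Validate on two or three brains you've already counted, aiming for at least 90 to 95% recovery without a layer bias. If the scanner falls short, use it to find cells for targeted confocal imaging.

Include several no-Cre and two or three no-G controls, matching lots, doses and survival time. Leaky TVA lets rabies directly infect tag-negative cells that mimic local inputs and could explain much of a 25-cell brain. Confirm that the no-Cre geniculate is blank, then subtract the no-Cre mean from local counts only. Before claiming that local input or one layer dominates, check that this survives subtracting the highest no-Cre count, assigning it all to that layer. Report raw, control and corrected values.

Model raw counts with mouse as the replicate, using a beta-binomial for proportions so that sparse brains carry appropriate weight. For corrected ratios, bootstrap both experimental and control mice. Five geniculate cells out of 25 has a 95% interval of roughly 7 to 41%, so choose two or three main comparisons beforehand and consider grouping layers. Run the twenty in batches of five, checking each before injecting the next.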